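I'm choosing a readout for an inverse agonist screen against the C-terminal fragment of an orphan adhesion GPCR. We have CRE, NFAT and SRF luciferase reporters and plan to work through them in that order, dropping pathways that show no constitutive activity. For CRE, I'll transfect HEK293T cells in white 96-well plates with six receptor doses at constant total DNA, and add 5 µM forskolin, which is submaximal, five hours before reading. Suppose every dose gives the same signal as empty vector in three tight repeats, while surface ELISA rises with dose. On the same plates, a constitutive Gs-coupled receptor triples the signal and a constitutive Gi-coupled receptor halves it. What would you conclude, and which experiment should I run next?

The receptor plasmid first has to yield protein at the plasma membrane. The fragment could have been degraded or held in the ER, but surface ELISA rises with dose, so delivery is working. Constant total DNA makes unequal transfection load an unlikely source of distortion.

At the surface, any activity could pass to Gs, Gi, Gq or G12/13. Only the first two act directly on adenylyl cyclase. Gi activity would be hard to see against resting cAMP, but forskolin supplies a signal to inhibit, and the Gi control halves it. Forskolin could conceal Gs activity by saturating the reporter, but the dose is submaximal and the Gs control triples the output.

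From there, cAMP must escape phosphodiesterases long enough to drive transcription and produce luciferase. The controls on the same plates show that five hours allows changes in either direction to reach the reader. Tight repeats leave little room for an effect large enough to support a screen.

That applies only to the net signal at this forskolin concentration, though. Could two inputs have met at the cyclase and cancelled before any luciferase was made? Some receptors activate both Gs and Gi, and raising expression would increase both inputs, so the whole titration could stay level. Controls that each use a single G protein would behave perfectly on the same plate.

This matters for the screen, because a hidden activity could become a usable signal once the balance is shifted. Resting cyclase gives Gi little to suppress and makes stimulation easier to see, whereas strongly driven cyclase makes inhibition easier to see. The present data cannot distinguish that situation from a fragment that uses neither protein, nor predict the size of any window.

My conclusion is that Gs and Gi both remain unresolved. I would keep CRE and next run the six doses without forskolin and with a high concentration, around 50 µM, normalising to empty vector under each treatment. If either curve moves, I would use pertussis toxin to test the Gi contribution. I am confident this should precede NFAT, although both curves may yet prove flat.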